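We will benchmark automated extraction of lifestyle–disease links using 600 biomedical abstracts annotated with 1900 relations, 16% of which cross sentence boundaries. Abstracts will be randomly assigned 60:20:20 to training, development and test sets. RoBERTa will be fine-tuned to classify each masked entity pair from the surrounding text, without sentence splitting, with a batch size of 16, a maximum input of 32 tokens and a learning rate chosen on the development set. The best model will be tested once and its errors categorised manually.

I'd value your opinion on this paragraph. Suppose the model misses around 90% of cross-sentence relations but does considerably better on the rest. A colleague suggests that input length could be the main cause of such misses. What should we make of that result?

I first want to know what text actually reaches the model. RoBERTa's tokeniser breaks biomedical terms into several pieces, while special tokens and entity masks take up further positions. That leaves roughly 20 words in a 32-token input, about one sentence or less. Entities in neighbouring sentences might typically be 30 to 80 tokens apart, and more distant pairs much further. Skipping sentence splitting therefore preserves little, because truncation removes the context anyway.

Is that enough to explain 90% misses? Most cross-sentence pairs would have to lose an entity or the linking words, which seems likely at this length. A window placed around the pair would still hold many within-sentence relations, giving just this gap. Keeping only the abstract's first 32 tokens would damage both classes badly.

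Masking also does more than hide names, since it can break the link between an entity and a later phrase such as "this habit". And the split leaves only about 180 cross-sentence training relations. Both could reduce recall, but they are secondary when the evidence is missing from the input. Batch size and learning rate cannot restore it.

I think your colleague is probably right, and the result would say little about RoBERTa's ability to reason across sentences. Before using the test set, I would count how many pairs in each class retain both entities after tokenisation and truncation. I would then raise the limit to 256 or 512 tokens, retrain, and compare development recall by entity distance. Only misses that persist with the evidence visible would point to the model or its training data.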